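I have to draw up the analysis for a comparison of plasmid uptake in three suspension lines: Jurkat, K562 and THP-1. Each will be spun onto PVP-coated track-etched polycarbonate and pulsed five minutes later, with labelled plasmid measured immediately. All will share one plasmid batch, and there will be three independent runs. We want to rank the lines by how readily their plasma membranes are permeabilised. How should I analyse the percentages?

Differing promoter strength is the standard objection, but we're measuring a label on the DNA, so expression doesn't enter into it. What bothers me is treating identical mechanical handling as though it produced identical contact. When a seal has only minutes to form, it may depend on how well each pair of surfaces adheres. A measurement made through that seal then partly reports stickiness.

Here each line brings its own surface to the same polymer. One that seals poorly would probably take up less, and I'd call it resistant to permeabilisation. More replicates would only make that mistake look more precise.

I know that for INS-1 cells, centrifugation leaves a strong dependence on the coating. They get very little plasmid on bare or PVP-coated polycarbonate, and seemingly no rescue from fibronectin, but dramatically more on alumina, probably through better early attachment. I can't assume that blood-derived lines behave alike, so this needs checking before I settle the statistics.

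I'll request about 12 nm of alumina on some membranes, by atomic layer deposition at 90 °C. Each line will go on both surfaces with matched pulses and the five-minute delay, with INS-1 on alumina as the positive control. Then I'll analyse line, surface and their interaction, blocking by run. If the coating shifts the gaps between lines, I'll report delivery for each surface separately, without calling it intrinsic permeability.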